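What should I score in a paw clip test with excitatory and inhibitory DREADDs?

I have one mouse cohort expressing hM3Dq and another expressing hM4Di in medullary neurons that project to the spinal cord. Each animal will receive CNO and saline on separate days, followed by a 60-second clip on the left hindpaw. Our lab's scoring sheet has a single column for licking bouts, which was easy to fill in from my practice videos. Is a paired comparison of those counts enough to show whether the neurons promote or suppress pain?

No, because both cohorts could lick less for opposite reasons. If the neurons promote pain, silencing them can remove most of the response. Activating them can make the mouse shake its paw so much that licking declines too. Your sheet would record analgesia in both cases.

**Give shaking time equal standing with licking, and leave the camera running after you unclip the paw.**

1. Record a baseline after injection with no stimulus, your 60 seconds with the clip, and a set interval afterward. Try five minutes, and make sure in a pilot that saline mice recover sooner. Balance the order of CNO and saline days.
2. Timestamp the beginning and end of each episode of shaking or licking the paw throughout. Calculate total seconds and bout numbers by period. Separate licks are too quick to score reliably.
3. Name three paired comparisons in advance: clip-on shaking time, clip-on licking and clip-off licking.
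4. Judge the pattern. If CNO increases shaking and the mice keep licking well after release, the response is heightened, even with fewer clip-on licking bouts. If both behaviors fade, nothing replaces them and movement is normal, you can infer less pain.
5. For an optional overall figure, add clip-on shaking and licking seconds, count shared time once, and divide by the seconds observed. Show the two behaviors as well, since the total is unvalidated and may obscure a swap.

Use the baseline to see whether CNO triggers either behavior without a pinch. Activation can also make mice generally hypervigilant, so note jumping and escape attempts and include an open-field session. Back up the direction with a second sustained stimulus, for example mustard oil. A flat result for heat latency or formalin would not cancel your finding, and formalin licking may already be at ceiling.

It isn't established how widely this reversal occurs, or that competition causes it. A per-mouse scatterplot of shaking versus licking, together with bout timelines, will help you judge it for your circuit.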